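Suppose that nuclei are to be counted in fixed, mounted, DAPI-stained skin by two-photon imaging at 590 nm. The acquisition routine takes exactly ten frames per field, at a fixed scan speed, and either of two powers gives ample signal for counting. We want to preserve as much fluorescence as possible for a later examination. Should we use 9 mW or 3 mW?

Harm to living cells is the usual worry, but this tissue is fixed.

The comparison does invite a rule drawn from other cases, and such rules impose those cases' numbers. Microbiologists who judge cloudiness in agar by the standards of broth can badly undercount bacteria, possibly in part because hazy agar hides more cells. Likewise, the cubic bleaching rule predicts a 27-fold difference here, whereas mounted DAPI near 590 nm should show only 3–9-fold.

That error matters when higher power buys fewer frames, since DAPI's bleaching at equal photon counts is then roughly unchanged. Here, however, both options take ten frames, and extra photons are of no use. Whether the factor is 3, 9 or 27, the higher power bleaches more. Make the customary choice of the lowest adequate power, and acquire the ten frames at 3 mW.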